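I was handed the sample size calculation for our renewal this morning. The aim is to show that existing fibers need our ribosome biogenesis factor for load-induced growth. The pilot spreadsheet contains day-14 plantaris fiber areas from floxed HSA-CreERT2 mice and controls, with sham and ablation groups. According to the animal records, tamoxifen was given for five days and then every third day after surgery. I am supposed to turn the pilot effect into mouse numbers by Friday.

Before I use that effect, I need to know what it measures. The postoperative doses overlapped with satellite cell differentiation, when HSA comes on. We may have disabled progenitors as well, and poor fusion could explain much of the deficit. If the fiber-only effect is half as large, I need about four times the mice.

I'll make the numbers provisional and budget a new pilot, dosed on days −18 to −14 and never again. I'll get deletion efficiency, e, from unoperated muscle. Fusion will bring back intact copies, so I want in situ hybridization, plus the unrecombined fraction from 1 − e × N0/N1, using sham (N0) and overloaded (N1) nuclei per fiber. If expression rebounds strongly, I can't read normal growth as showing that the factor is dispensable.

I shouldn't treat the progenitor explanation as settled, since its basis is thin and other groups' results vary. We'll look for recombination ourselves in sorted myogenic cells, differentiating ones too, on day 5 under both schedules. The final calculation will use fiber areas from the early-dosed animals.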